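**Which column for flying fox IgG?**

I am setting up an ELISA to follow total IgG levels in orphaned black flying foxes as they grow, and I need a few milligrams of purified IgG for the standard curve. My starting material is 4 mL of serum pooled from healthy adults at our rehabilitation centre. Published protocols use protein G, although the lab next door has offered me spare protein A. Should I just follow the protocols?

Yes, use protein G. Those protocols can mislead when someone applies them to a recombinant antibody, whose single subclass may behave differently from the serum mixture. Recombinant black flying fox IgG1, for instance, also purifies on protein A. You are isolating total IgG from pooled serum, however, so the published preference concerns exactly your kind of material, and protein G is the better-supported choice.

Dilute and clarify the serum, load below capacity and wash at neutral pH. Elute at about pH 2.7, neutralise straight away and exchange into PBS.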